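A digit flashed just before a masking pattern may vanish while another stays visible. When observers sort such digits by two rules, the rule that groups the invisible ones scores better, probably because seeing nothing hints at the answer.

Similarly, Arabidopsis families that stay tall under fungal infection can look resistant while carrying more fungus, probably because fast development goes with both. Each ranking may reflect a trait that nobody meant to score.

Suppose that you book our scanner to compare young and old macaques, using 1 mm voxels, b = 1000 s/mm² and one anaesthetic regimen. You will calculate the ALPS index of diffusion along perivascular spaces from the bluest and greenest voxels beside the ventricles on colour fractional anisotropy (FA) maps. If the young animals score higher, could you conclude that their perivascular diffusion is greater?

ALPS credits left–right diffusion to perivascular spaces, whatever produces it. When a score has a second contributor, the group with more of it appears to excel. Here, axons crossing left to right correspond to visibility or developmental speed. If young macaques retain more, you could mistake anatomy for better fluid movement.

In humans, these fibres inflate ALPS even in pure blue or green voxels with normal FA, because colour shows only the dominant direction. In macaques this is a suspicion, so we ask you to check it. Black out a copy of the colour map wherever λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8. Confirm on pilot animals that this darkens known crossings and spares coherent tracts, then fix the cutoff. Place regions blind to age on each map independently, and report both indices. If masking shrinks the age gap, fibre architecture may explain part of it.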